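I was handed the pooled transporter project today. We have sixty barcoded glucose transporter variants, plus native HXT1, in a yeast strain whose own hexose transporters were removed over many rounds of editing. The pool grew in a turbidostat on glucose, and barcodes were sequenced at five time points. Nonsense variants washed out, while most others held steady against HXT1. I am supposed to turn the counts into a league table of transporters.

Barcode frequencies only tell me how fast each strain grows relative to its neighbours. A defect shared by the whole pool is invisible, and if it caps growth, a mediocre transporter will tie with HXT1. Deeper sequencing would not fix that.

I therefore need a reference from outside the pool. I will grow the unedited ancestor, the empty-vector host and the HXT1 host separately in the turbidostat medium, fit the exponential slopes of ln(OD) against time, and divide the HXT1 rate by the ancestor's.

Some shortfall could come from plasmid burden or from expressing just one transporter, so I cannot set a strict threshold. A large gap alongside all these ties would make me distrust the background. In that case I will remake only the necessary deletions with Cas9 in a healthy parent, maintain it on maltose, cure the guide plasmids and repeat the controls. Then the entire library goes back in. If ties persist, direct uptake assays should show whether the transporters really are alike. The league table can wait for that ratio.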